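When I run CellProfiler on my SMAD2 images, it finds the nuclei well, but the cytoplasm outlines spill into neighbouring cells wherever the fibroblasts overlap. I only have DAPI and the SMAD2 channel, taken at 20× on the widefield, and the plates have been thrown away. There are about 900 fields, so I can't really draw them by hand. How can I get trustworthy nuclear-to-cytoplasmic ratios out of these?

Measure a narrow ring around each nucleus instead of outlining whole cells. The ratio only needs a representative sample of cytoplasm, and rings avoid using SMAD2 to define boundaries that then change with treatment.

1. Correct uneven illumination and subtract background measured in cell-free areas, since residual background pulls ratios towards one.
2. Use ExpandOrShrinkObjects to shrink nuclei by two pixels for the nuclear measurement.
3. Run IdentifySecondaryObjects twice on the original nuclei with Distance-N, expanding by about two and six pixels. Subtract the smaller from the larger with IdentifyTertiaryObjects. Aim for a ring 2 to 3 µm wide, with a gap to limit nuclear blur.
4. Link the shrunken nuclei and rings through their parent nuclei, and divide their mean intensities for each cell.
5. Use MeasureObjectNeighbors and FilterObjects to exclude nuclei within about 12 pixels of another, and discard border, mitotic and saturated cells. Check that exclusions are similar across conditions.
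6. Inspect overlays from about 20 varied fields, and compare around 50 cells with hand-drawn patches. Confirm that any positive and negative controls separate, then lock the settings.

If rings fall outside thin cells, mask them with a permissive SMAD2 threshold. Where overlap is hopeless, use sparser fields, with nuclear intensity alone as a cross-check. Summarise each well by its median, and use independent experiments as your replicates.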